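To learn which genes a kinase controls, you can keep zebrafish larvae in its inhibitor, flavopiridol. Yet within days the kinase's target can regain its phosphate despite fresh drug, possibly because the larvae make more kinase. You have to confirm inhibition at each harvest.

To expose poor coordination, you can put mice on a rotating rod. But mutants with earlier sessions behind them may hold on as long as normal mice, perhaps through practice. In both cases, a challenge achieves less once it is no longer new.

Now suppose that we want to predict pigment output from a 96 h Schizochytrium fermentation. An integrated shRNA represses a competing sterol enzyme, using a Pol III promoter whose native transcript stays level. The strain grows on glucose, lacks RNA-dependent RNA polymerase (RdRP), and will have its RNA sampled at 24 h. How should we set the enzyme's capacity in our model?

We too are asking a treatment to work for days, and such effects often wane. The hairpin is our drug or rod, and its steady promoter guarantees no more than daily dosing does. Carry the early knockdown forward, and we will probably promise too much pigment.

Silencing does fade in Schizochytrium, although the suspected reason is different: there is no RdRP to amplify it. Adding one recovers about 20% at 96 h, which gives us a provisional discount. Subtract 20 points from the early knockdown, or divide by 1.2, so that 80% becomes roughly 60–67%. Let enzyme capacity recover accordingly, and try losses of 5–35 points. If your conclusion changes across that range, measure the transcript at 96 h.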